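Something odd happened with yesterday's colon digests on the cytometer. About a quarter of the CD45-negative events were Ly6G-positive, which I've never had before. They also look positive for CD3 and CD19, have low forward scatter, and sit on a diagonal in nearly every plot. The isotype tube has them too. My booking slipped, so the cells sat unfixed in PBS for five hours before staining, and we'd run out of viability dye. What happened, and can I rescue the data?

Those are almost certainly dead cells, mostly epithelium that died during the five hours in PBS. Dead cells bind antibodies nonspecifically and autofluoresce, which explains the impossible marker combination, the diagonal and the isotype signal.

You can probably rescue the frequencies. Gate out the low forward scatter events, select singlets, then plot CD3 against CD19 and exclude the double-positive diagonal. An unused channel, if you recorded one, helps remove autofluorescent events too. Then take the clearly CD45-positive cells and identify neutrophils as Ly6G-high, with CD11b if you included it. Backgate to check that the scatter cut hasn't clipped lymphocytes, and apply the same gates to the isotype tube, where the neutrophil gate should be nearly empty.

If that works, report percentages of CD45-positive cells as provisional, noting the delay and missing dye. Neutrophils die quickly, so they may be underrepresented, and I wouldn't trust absolute counts or pool this run with others. If the diagonal still runs through your gates, or this is a key result, repeat it.

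Next time a booking slips, stain straight away with a fixable viability dye in protein-free PBS, followed by Fc block and antibodies. Fix in 2% paraformaldehyde for 20 minutes, wash, and keep the cells dark at 4°C to run by the next day.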